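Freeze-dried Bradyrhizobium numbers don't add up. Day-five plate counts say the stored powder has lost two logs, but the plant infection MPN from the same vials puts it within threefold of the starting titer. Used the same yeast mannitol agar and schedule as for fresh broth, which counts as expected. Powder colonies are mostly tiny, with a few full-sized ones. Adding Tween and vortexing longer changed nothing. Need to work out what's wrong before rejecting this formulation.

The day-five count is probably too early for dried cells, so don't reject the formulation yet. Bradyrhizobium is slow even when healthy, and freeze-drying and storage add a long, variable repair lag. The tiny colonies suggest more are still below visibility, whereas the plant test gives cells weeks to recover. Clumping is unlikely, since Tween and vortexing did nothing.

Return any plates you still have to 28°C, bagged against drying. Mark the existing colonies and recount on days 7, 10, 14 and, if numbers are still rising, 21. Include the higher dilutions that look blank. Confirm the identity of a few large and small colonies, because longer incubation also favors contaminants.

If counts climb toward the MPN, you only need a later reading. If they plateau well short, check these in order:

- Injured cells may be dying on the agar. Compare your usual medium with the same agar containing 0.1% sodium pyruvate, which scavenges peroxide. Adopt it if recovery improves.

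- Rehydration may be killing cells, particularly if the two assays use different diluents. Rehydrate in a small volume of room-temperature yeast mannitol broth for 30 minutes, then run both assays from one dilution series.

- The MPN may be reading high. Its confidence interval commonly spans severalfold either way, which cannot readily explain a gap of thirtyfold or more, but cross-contamination can. Check that uninoculated plants have no nodules and that nodulation drops out at high dilutions.

For the next run, test three vials alongside fresh broth, and compare plateau counts with the starting titer on the same per-vial basis. Include newly dried powder if possible, to separate drying loss from storage loss.

Keep the formulation if the plateau counts meet your specification. If they stay low but a repeat MPN with clean controls holds up, give the MPN more weight, since nodulation is what the product has to deliver.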